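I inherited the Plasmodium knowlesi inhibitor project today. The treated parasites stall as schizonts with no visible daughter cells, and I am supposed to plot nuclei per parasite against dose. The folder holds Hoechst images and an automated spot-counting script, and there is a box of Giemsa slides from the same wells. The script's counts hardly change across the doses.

What is that script actually counting? It finds DNA masses, and these parasites separate chromosomes without opening the envelope. A blocked final division could leave up to about two masses per nucleus and still give me a flat curve.

I'll rename its output "Hoechst foci", count Giemsa nuclei independently, and compare each with untreated wells using identical bins. If only the Giemsa count falls, I'll suspect undivided nuclei. That inference has slender support, and crowding could lower my smear counts, so I need envelope images before committing.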